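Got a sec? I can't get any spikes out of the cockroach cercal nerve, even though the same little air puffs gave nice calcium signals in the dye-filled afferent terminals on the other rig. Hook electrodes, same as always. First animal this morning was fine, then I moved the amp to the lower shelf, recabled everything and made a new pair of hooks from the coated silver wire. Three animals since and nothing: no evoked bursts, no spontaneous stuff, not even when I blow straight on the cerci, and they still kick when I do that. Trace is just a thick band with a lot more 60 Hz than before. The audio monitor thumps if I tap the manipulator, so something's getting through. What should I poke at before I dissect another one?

I'd bet the new hooks are still insulated, which would explain both the lost spikes and the hum. Scrape the coating off where the nerve sits and at the connector ends, then check for a few ohms from each hook's inner curve to its plug. The thump is just movement artifact, which even an open input picks up.

If continuity is good, suspect the recabling. Confirm that the hooks reach the two differential inputs, the prep ground is connected, and the gain and filters weren't bumped (try 1000x, 300 Hz to 5 kHz).

Then dip the hooks and ground in saline, where the trace should go quiet. If it doesn't, try the old hooks, swap the input cable, and move the amp away from power supplies. Retest on an animal that still kicks.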